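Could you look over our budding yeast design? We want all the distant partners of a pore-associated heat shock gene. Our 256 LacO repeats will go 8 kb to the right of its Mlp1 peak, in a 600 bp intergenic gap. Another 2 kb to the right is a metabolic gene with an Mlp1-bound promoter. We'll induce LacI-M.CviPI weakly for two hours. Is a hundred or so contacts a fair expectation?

Your probe lies between two fastening points, one much nearer than the other. The movement of anything tied in two places is likely to be limited by the shorter tie, and less movement probably means fewer things touched.

The shorter tie here runs to the metabolic gene's promoter. Treat this as a viewpoint 2 kb from a pore site, whatever its distance from the gene you care about. I would expect a few dozen distant contacts at most, and you could easily blame that shortage on the heat shock gene's biology.

An array within about 3 kb of its nearest pore attachment finds several-fold to over tenfold fewer long-distance partners than one 6–9 kb away, even with normal local methylation. Look on the left of your gene for an insertion 7–9 kb from its peak, with no other Mlp1 peak closer. If there is none, take a site with at least 6 kb clear on each side. Should you have to keep the present design, report the 2 kb distance and describe any low count as possibly due to placement.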